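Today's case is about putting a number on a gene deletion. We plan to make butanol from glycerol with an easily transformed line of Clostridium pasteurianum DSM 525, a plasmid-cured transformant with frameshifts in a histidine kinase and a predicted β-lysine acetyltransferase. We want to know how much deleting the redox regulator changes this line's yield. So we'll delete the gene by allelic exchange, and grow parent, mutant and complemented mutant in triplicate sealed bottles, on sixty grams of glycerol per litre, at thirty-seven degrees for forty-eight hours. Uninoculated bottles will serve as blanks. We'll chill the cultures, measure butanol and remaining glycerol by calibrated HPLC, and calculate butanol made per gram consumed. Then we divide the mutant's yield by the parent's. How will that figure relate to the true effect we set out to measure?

We first ask what differs between the strains. The two frameshifts might give us pause, since a signalling kinase could influence solvent production. But parent, mutant and complemented mutant all carry them, and our question concerns this very line. They would matter if we claimed the same effect for wild-type DSM 525, which we are not doing.

Next we consider the measurement. Dividing butanol by glycerol consumed allows for one strain using more substrate than another. The blanks give us the starting glycerol, sealing and chilling keep butanol losses small, and calibrated HPLC measures both compounds well at these concentrations. Complementation lets us check that restoring the gene moves the yield back towards the parent's.

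Our ratio is therefore a fair estimate of the deletion's true effect on this line's yield under these conditions, within the scatter of the triplicates. A ratio of 1.3, for example, would mean that the deletion gives us about 30% more butanol per gram of glycerol consumed.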